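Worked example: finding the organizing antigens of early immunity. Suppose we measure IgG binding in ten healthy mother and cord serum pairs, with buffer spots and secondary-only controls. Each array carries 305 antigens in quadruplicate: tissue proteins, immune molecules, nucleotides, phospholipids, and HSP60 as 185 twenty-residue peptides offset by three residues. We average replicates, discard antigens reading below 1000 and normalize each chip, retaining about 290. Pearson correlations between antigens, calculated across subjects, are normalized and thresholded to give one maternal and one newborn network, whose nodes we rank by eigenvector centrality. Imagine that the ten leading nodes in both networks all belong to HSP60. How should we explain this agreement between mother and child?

Eigenvector centrality scores a node highly when its neighbours also score highly, so the top ranks tend to collect in the largest tightly connected group. Here, a connection means that binding to two antigens rises and falls together across ten people.

Could the chip itself supply such a group? HSP60 accounts for 185 of 305 antigens, about 61%, so even a random top ten would contain roughly six of its peptides. Adjacent peptides also share 17 of their 20 residues. One antibody recognizing an eight-residue epitope can therefore bind four or five of them, making their signals correlate. Any difference between people in general peptide binding will link these runs into a larger block. A protein represented by a single node has no such advantage. Filtering removes only about 15 antigens, and neither averaging nor chip normalization removes the redundancy.

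The two sets of sera are also closely related. Cord IgG is almost entirely maternal, carried across the placenta by FcRn, so each pair largely measures the same antibodies twice.

The best explanation for the agreement is therefore transferred maternal IgG, read on an array that favours HSP60 hubs in both networks. The binding may be real, but this ranking could easily arise without HSP60 having any organizing role, and it says little about the baby's own repertoire.

To test for such a role, collapse the HSP60 peptides into one node, or repeatedly sample a single peptide, then rebuild the networks and see whether HSP60 still ranks highly. Resample the pairs too, since correlations from ten subjects are unstable. To examine antibodies made by the fetus, measure cord IgM, which does not normally cross the placenta.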